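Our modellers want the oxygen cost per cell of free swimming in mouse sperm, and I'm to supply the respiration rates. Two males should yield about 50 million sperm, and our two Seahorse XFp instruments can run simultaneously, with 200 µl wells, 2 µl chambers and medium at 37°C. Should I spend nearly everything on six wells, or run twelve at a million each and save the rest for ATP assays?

Ageing of the sperm between plates would be the usual objection, but both plates could run at once. The choice really turns on how much of each sample is within the sensor's reach. If material spreads far beyond the sensed region, thinning it out buys more replicates of a signal that may be too faint to use.

Only one swimmer in a hundred will be enclosed. Twelve sparse wells would each report on 10,000 cells, and dividing by the million loaded would tell the modellers that sperm run on almost nothing. Tethering would gather the cells under the probe, but alter the movement they care about.

So I'll take six uncoated wells at about 8 × 10⁶ each. That density is known to give steady rates, with oxygen restored by mixing between readings. I'll mix for two minutes, wait for one and measure for three, averaging cycles three to six. Then I'll mix and count each well, and divide by twice its count per microlitre.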